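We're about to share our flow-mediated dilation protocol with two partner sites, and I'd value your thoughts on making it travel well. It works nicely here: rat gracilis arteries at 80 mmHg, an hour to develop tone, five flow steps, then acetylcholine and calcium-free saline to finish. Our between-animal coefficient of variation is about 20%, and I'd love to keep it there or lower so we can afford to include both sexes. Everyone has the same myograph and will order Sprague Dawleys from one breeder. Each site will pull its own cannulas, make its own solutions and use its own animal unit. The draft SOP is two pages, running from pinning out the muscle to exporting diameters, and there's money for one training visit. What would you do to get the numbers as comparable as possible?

I'd extend the SOP back to the living rat, because three animal units will otherwise use three routines. Specify one killing method, preferably CO2, since drugs can alter tone and endothelial responses. Some pentobarbital formulations can silence carotid flow responses while sparing acetylcholine responses. That's unproven in gracilis, so check any such product against CO2 using flow. Fix the time from death to cold saline. Match age, diet, acclimatisation and time of day.

Next, match cannula pairs by tip size and resistance, calibrate flow, and define steps by shear stress. Share one solution recipe, checking pH and temperature in the bath. Agree acceptance criteria beforehand, such as no leaks and at least 20% tone, and normalise to calcium-free diameter.

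Spend the visit bringing both operators to you, and film everything from animal collection onwards. Then pilot about six rats per site before finalising sample sizes, balancing sexes within each site and including site in the analysis.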